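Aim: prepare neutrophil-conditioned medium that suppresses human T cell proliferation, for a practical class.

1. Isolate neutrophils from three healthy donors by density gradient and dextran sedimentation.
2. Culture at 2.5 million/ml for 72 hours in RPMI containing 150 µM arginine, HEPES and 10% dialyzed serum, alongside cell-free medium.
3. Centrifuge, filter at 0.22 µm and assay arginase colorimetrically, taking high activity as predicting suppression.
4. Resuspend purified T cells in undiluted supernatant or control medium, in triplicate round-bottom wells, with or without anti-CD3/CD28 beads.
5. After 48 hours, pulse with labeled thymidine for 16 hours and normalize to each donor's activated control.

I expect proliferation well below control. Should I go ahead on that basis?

My first question is whether unstimulated neutrophils will put any arginase into the medium. Mouse macrophages generally need induction to make much of it, but human neutrophils arrive with arginase 1 already stored in their granules. Most will die over 72 hours, and their breakdown should release the enzyme. Poor survival therefore helps this preparation, and I see no need for a stimulant.

Next I wonder whether the colorimetric assay could overpromise. It typically uses manganese activation, alkaline pH and abundant substrate, whereas the enzyme works much more slowly in culture medium. However, there is only 150 µM arginine to remove, roughly a seventh of that in standard RPMI, and a dense neutrophil suspension has three days to do it. Dialyzed serum adds little free arginine, and using the supernatant undiluted avoids replenishing it. The enzyme should also pass through the filter and keep working during the T cell culture. High activity seems a reasonable qualitative predictor here, and proliferation is being measured directly anyway.

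Could the control fail too? Serum can carry some arginase, but the cell-free medium receives the same incubation, and its starting arginine is near plasma levels, which should support a short response. HEPES limits acidification, while beads and purified T cells remove any dependence on accessory cells.

Dying neutrophils also release proteases and DNA breakdown products, which might impair T cells or dilute the thymidine label. Serum antiproteases should restrain the former, and I would expect label dilution to be minor beside the arrest caused by arginine starvation. These possibilities would matter more if you were claiming that arginase alone was responsible, but your aim is a suppressive medium.

I would go ahead as planned. I am fairly confident that proliferation will fall well below the activated control, with the main remaining risk being weaker suppression from an individual donor.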